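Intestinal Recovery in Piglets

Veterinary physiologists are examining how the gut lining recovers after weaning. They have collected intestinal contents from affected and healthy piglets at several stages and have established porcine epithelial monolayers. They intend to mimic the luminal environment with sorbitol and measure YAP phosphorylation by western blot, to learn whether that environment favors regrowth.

Measure the samples with an osmometer first. Affected minus healthy osmolality, in mOsm/kg, approximates the sorbitol to add in mM. Regenerating mouse colon, for comparison, calls for only 0.1 M. In human lines, that dose for 20 minutes reduces YAP phosphorylation via OXSR1, seemingly without NLK, and boosts target transcripts. The habitual 0.2 M or more increases phosphorylation, so borrowing it can invert the conclusion. Reports conflict and pig cells may differ, so run a series from 0 to 0.4 M that includes 0.05, 0.1 and your calculated dose.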